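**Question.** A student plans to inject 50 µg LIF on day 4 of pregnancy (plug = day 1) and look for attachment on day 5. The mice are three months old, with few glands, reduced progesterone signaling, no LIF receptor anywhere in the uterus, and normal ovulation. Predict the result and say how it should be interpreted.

**Model answer.** A compromised tissue is being given one chance, at a time chosen for healthy tissue. Such designs can record a sluggish responder as a nonresponder. Indeed, gland-deficient mice with blunted progesterone signaling can fail to respond to LIF on day 4 and yet attach embryos after a day 5 dose, once priming has caught up.

That error requires a capacity that will eventually appear. These uteri have no LIF receptor, so however well primed they become, they cannot receive the signal.

The student should therefore expect no rescue and use the ordinary schedule. She should inject on day 4, give blue dye on day 5, and compare with vehicle-treated mutants, flushing the horns to confirm that blastocysts were present. The negative result can be read as a true inability to respond to LIF.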